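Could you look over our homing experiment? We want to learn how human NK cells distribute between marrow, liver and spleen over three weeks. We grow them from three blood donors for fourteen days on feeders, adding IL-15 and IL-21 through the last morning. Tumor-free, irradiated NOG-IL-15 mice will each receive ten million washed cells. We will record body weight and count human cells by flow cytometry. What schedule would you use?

I would end the culture with a cytokine-free rest. Cells stimulated until harvest remain highly activated after washing, and can cause weight loss within 24–48 hours. This usually passes, but with some donors it is drastic.

Irradiate the mice with 0.9 Gy four days before injection. Two days before injection, wash the cells and reseed them at one million per mL in RPMI with 10% serum, adding no cytokines from then on. Grow extra to cover losses. Confirm that CD69 drops while viability, CD16, NKp46 and NKG2D hold, then wash and inject intravenously. The mice supply the IL-15 that the cells need afterward.

Support for resting comes from a single laboratory, so pilot all three donors in irradiated mice. Weigh the animals beforehand and daily under your approved humane endpoints. You want steady weight, little or no plasma human IFN-γ, and human CD45⁺CD56⁺ cells at three weeks. If activation or weight loss persists, rest for four days or change donors. Report your homing results as those of rested cells, since their distribution could differ.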